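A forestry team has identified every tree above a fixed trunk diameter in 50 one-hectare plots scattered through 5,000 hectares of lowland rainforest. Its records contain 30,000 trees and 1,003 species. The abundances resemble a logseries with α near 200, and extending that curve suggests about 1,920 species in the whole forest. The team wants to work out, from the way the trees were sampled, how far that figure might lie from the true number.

Split the total into observed and unseen species, S = s + U, because the error lies in predicting U. Fisher's species-count variance skips this split and levels off at α ln 2, whatever fraction was surveyed.

For n trees in area a, within forest area A, define ω = aα/n, x = a/(a + ω) and X = A/(A + ω). Each species is detected with probability ln(1 + a/ω)/ln(1 + A/ω), making s binomial. Even with known parameters, the unseen number has a chance variance of about U.

However, α is estimated from s = α ln(1 + n/α), with variance about α/(s/α − x). Differentiating U = α ln(1 + A/ω) − α ln(1 + a/ω) with respect to α, holding n fixed, gives U/α − X + x. Propagating that error and adding the chance term yields

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Here that is about 920 + 1,050, giving a standard error of 44 against Fisher's 12. The 95% interval is roughly 1,920 ± 87. It assumes a forest-wide logseries without clumping, and reaches well beyond the doubling of area validated in the field.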